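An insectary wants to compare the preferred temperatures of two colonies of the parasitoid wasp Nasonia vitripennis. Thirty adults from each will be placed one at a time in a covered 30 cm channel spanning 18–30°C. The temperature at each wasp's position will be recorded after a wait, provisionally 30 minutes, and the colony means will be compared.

A reading combines preference at that hour with any error from unfinished travel. Waiting reduces that error, but the session lasts N × (wait + handling), here over thirty hours.

In Canton-S fruit flies on 30 cm gradients, preference warms through the day, and three minutes matches the 10–20 minute average. If wasps behave likewise, long waits only add time-of-day variation.

So alternate colonies within a fixed two-hour daily window. First read about 12 wasps per colony at 3, 10 and 20 minutes. Use three minutes if individual readings and the colony gap hold steady; otherwise wait out drift or average over wandering.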